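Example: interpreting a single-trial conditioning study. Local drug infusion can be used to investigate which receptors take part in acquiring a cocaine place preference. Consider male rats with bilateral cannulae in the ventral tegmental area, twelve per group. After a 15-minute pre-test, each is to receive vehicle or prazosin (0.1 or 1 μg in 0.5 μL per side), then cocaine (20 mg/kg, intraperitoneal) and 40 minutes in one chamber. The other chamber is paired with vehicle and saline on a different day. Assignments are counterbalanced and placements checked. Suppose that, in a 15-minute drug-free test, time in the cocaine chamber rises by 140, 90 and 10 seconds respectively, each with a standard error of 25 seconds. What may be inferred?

Each difference between groups carries a standard error of about 35 seconds. We therefore have a convincing 130-second reduction at the high dose and an inconclusive 50-second reduction at the low dose.

Cannulae, vehicle, injections and handling are shared across groups, and counterbalancing covers the chamber surfaces. Prazosin, however, accompanies only the cocaine chamber, so could it simply be unpleasant? We would need roughly 130 seconds of aversion from one local infusion, nearly matching cocaine's own effect. That is possible, but alpha1 blockade here should mainly blunt noradrenergic excitation of dopamine neurons, and strong aversion that happens to cancel the preference is the less likely explanation. A prazosin-plus-saline group would measure it.

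We should also consider concentration. The high dose is roughly 5 mM, which needs a suitable solvent and could reach other receptors near the tip. Dilution in tissue lessens that concern, leaving alpha1 the likeliest target.

We may infer that 1 μg of prazosin per side in the ventral tegmental area markedly reduces acquisition of cocaine place preference, supporting a role for local alpha1 receptors. We have not established an effect at 0.1 μg, or distinguished weaker cocaine reward from weaker learning about it.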